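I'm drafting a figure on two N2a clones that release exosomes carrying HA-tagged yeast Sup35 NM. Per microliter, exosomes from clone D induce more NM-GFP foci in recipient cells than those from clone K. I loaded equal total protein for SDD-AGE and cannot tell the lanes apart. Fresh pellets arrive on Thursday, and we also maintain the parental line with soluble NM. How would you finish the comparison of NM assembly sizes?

Writing "same assembly sizes" now could miss a marked difference in small oligomers, which SDD-AGE either dissociates or barely resolves. On Thursday, capture them chemically before any detergent is added.

Take up the pellets in amine-free PBS and balance them by NM-HA signal, since equal total protein may contain severalfold different amounts of NM. Give each 10 µL aliquot 5 µL of freshly diluted 0.015% glutaraldehyde, for 0.005% overall. Allow 15 minutes at 37°C, then add 1 µL of 1 M Tris-HCl, pH 8. Denature, resolve on 4–12% Bis-Tris, wet-transfer the untrimmed gel to PVDF, and probe for HA. Quantify monomer, oligomer bands, and larger multimers as fractions of each lane, repeating with new harvests.

Be sure to cross-link parental exosomes and parental lysate too. Soluble NM can smear in exosomes while staying monomeric in lysate, so judge D and K against the parental exosomes.

Untreated aliquots will verify loading, and bands that survive sonication before cross-linking argue against a confinement artifact. Evidence connecting small oligomers with stronger seeding is thin, so check whether D simply releases more particles.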